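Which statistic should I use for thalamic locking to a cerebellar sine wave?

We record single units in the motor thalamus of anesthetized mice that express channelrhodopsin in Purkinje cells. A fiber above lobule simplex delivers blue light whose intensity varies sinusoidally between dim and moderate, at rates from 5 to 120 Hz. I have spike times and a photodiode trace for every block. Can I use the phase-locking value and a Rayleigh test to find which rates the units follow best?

Yes, those suit this experiment. The thing to consider with cerebellar stimulation is whether the stimulus drives separate populations on opposite halves of the cycle. An alternating electric field can, because its effect depends on a cell's orientation, and the folds point Purkinje cells in different directions. Their converging outputs can then give thalamic neurons two opposite firing phases that cancel in a vector average. That situation calls for scoring doubled phases as well.

You are driving the cells with light. Channelrhodopsin depolarizes an illuminated Purkinje cell whichever way it faces, and your intensity peaks once per cycle. Both walls of a fold are therefore driven in step, and that source of cancellation is absent.

Take each spike's phase θ from the photodiode trace and compute PLV = |mean(exp(iθ))| for each unit and rate. Run the Rayleigh tests with a correction for the number of rates, and show the usual phase histograms beside the tuning curve. If spike counts differ greatly between blocks, use pairwise phase consistency, since small samples inflate PLV.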